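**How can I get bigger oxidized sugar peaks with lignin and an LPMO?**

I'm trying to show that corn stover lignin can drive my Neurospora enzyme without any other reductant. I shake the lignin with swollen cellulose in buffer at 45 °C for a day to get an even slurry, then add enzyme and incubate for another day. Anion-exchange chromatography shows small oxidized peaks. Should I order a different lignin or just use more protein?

**Best answer**

First try adding the enzyme as soon as you wet the lignin. Your day of slurry making may be costing you product. It sounds helpful, because small dissolved phenolics apparently shuttle electrons to the enzyme, yet warming lignin with cellulose beforehand can reduce yield even if you discard nothing. Nobody has settled why.

Keep the powder dry and unwashed until you're ready. Then mix 10 mg/mL lignin, 2% w/v swollen cellulose and 25 mg enzyme per gram of cellulose in one sitting. Shake for 24 hours at pH 5 and 50 °C, or whatever your enzyme prefers. Leave both phases in, since the soak liquid alone does only a modest job and the washed solid does almost nothing. Run no-enzyme and no-donor blanks, plus 1 mM ascorbate, which should give larger peaks.

This advice rests on slim evidence, and not every lab sees the effect. Run your old routine beside the new one in replicate, with matching time after enzyme addition. Keep the old routine only if its blank-corrected oxidized peak area roughly matches or beats the new one's.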